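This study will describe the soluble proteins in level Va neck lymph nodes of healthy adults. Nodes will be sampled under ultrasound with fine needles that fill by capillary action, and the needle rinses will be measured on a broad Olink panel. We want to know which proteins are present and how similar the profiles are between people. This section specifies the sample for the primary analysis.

The usual choice is the first pass, because it seems cleaner, but this sacrifices the most informative tube. The second pass's first flush gives more protein signal and closer agreement between donors, and ordinary blood carryover cannot account for that signal. For comparison, we will completely fill an identical needle with each donor's finger-prick blood and process it like the aspirate. Proteins no higher than this control will not be attributed to the node. The primary sample will be the first 1 mL PBS flush of a second pass into the same node, made with a fresh 23G needle.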